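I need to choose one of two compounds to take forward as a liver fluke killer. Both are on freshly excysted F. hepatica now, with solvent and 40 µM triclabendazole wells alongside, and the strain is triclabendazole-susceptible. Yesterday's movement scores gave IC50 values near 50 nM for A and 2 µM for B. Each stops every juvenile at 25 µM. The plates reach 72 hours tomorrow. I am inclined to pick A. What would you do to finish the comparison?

Hold off choosing until you have measured death directly. A is better at stopping movement, but juveniles can lie paralysed and alive for days at hundreds of times a motility IC50. B could be the better killer, and identical stillness at 25 µM cannot tell you.

Tomorrow, score movement against that day's solvent wells. Straight afterwards, rinse the same flukes three times with 37°C phosphate-buffered saline. Give them 0.5 µg/mL fluorescein diacetate plus 4 µg/mL propidium iodide for 20 minutes in darkness at 37°C, then photograph both channels. Your solvent flukes should be green and your triclabendazole flukes red.

Green alone means viable, red alone means dead, and anything unclear gets its own tally. For each dose and replicate, report the counts and 100 × viable / examined. Choose on confirmed killing at matched concentrations, keeping the IC50 values under "motility inhibition".

Call any still, green flukes immobilised but viable, without assuming they could recover or infect. If you cannot stain, survival is undetermined and neither compound can yet be called flukicidal.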